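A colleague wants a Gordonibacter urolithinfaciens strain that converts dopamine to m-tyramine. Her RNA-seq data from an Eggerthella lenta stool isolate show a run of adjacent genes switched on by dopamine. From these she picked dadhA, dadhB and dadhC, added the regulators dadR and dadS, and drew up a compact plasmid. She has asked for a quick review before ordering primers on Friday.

Most people would start with these subunits and regulators, then add a recognizable chaperone if necessary. Neither design gives activity in Gordonibacter, because annotation predicts poorly which genes matter. The enzyme needs all five of dadhD–H, including a helicase-domain gene and a hypothetical gene, yet can do without its predicted membrane anchor, dadhC. The host's own dehydroxylase machinery will not fill the gap, nor will the catechin cluster's accessory set. She should redraw the insert around the whole co-induced cluster, taking dadhA–I with both regulators, and confirm m-tyramine by LC–MS/MS.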